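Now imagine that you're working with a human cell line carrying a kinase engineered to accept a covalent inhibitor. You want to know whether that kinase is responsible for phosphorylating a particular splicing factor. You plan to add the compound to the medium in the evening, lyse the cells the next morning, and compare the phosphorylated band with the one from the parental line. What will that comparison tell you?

An unchanged band won't rule your kinase out. In budding yeast with sensitized Bur1, Ctk1 or Kin28, the covalent inhibitor CMK lowers phosphorylation within 15 minutes, yet the signal creeps back in liquid within about a cell cycle. Labs disagree on this, and it isn't established for your cells, so check them. Treat both lines and blot a known substrate at 0, 15, 60 and 90 minutes, and again next morning. If the drop specific to your engineered line lasts, keep the overnight treatment. If it reverses, harvest before the rebound.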